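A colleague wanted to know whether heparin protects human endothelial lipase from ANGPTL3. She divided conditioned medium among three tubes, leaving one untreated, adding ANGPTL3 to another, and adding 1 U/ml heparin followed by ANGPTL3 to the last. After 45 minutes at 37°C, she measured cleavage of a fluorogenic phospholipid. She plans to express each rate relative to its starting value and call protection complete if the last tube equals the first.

Her criterion could reject even perfect protection. The experiment needs a fourth tube containing enzyme and heparin alone, warmed for the same 45 minutes.

Heparin can block ANGPTL3 while making the soluble lipase lose activity sooner. With planning half-lives of roughly 15 minutes with heparin and 25 without, a fully protected sample would finish at less than half the untreated rate. She would blame that shortfall on ANGPTL3. Dividing by starting values corrects unequal loading but leaves unequal decay untouched.

She should repeat the experiment with all four tubes, again adding heparin first, since it cannot undo established inhibition. Using blank-subtracted slopes read at room temperature, she should compare 1 − (both additions / heparin alone) with 1 − (ANGPTL3 alone / untreated). Protection is complete if the first value is near zero while the second shows clear inhibition.

Those half-lives have little independent support, so she should also sample several earlier times. Full protection with faster decay would appear as two overlapping heparin curves, both falling below untreated enzyme.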